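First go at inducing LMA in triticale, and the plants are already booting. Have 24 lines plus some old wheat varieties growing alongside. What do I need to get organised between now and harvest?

Book a cool chamber and get tags ready now, because flowering is probably only one to two weeks away and treatment is timed from it.

- This week, check whether your wheats include a known LMA positive, such as Spica, and a negative, such as Hartog. If not, try borrowing plants at a similar stage. Order high-pI ELISA reagents or a Ceralpha kit, plus reference flours.
- At flowering, date each spike, aiming for at least four plants per line per treatment. Hold them near 25/15 °C day/night.
- Around 25–28 days after anthesis, move half to 18/12 °C for seven days, then return them. Leave the rest warm to reveal constitutive expression. These are wheat timings and triticale often fills more slowly, so treat any spare plants at 32–35 days. Cut tillers in water will do if space is tight.
- During ripening, keep heads dry, avoid heat spikes and watch for ergot.
- At harvest ripeness, thresh gently, set aside sprouted grains and keep some grain unmilled.

Triticale sprouts readily and often has high amylase without cooling, so compare each line with its own untreated plants. Neither assay distinguishes LMA from sprouting, so check high lines using half grains. Similar levels in both halves suggest LMA, while a much higher embryo half suggests sprouting.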